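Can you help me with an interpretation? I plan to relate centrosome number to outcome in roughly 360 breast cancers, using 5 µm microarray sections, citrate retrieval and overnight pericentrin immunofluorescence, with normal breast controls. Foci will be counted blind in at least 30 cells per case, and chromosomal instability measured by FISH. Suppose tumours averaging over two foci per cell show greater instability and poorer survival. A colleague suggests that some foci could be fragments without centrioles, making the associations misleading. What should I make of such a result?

Pericentrin marks the material around centrioles, so the colleague is right that a focus need not be a complete centrosome. Fragments are probably commoner in tumours, so normal breast controls would not cancel the error. The relevant comparison, however, is between tumours. Fragments unrelated to tumour behaviour would mostly blur an association. To create one, they would have to track instability and survival, and be numerous enough to decide which cases cross the threshold.

That threshold is demanding. Normal cells have one or two centrosomes, and a 5 µm section misses some, so an unamplified tumour should average roughly one focus or fewer. Exceeding two through fragments alone would require about half or more of all foci to be fragments. That could happen in some cases, but is less likely to explain the whole group, since true amplification is common in breast cancer.

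Sectioning also affects tumours unequally. Large, often aneuploid cells lose more of their volume from the section, which would tend to hide amplification in unstable tumours and weaken the association. Faster proliferation raises counts towards two, but cannot by itself take the average beyond it.

The result should therefore be accepted as a real association of excess pericentrin foci with instability and poorer survival, most likely reflecting centrosome amplification with some contribution from fragments. Co-staining a subset of high and low cases for a centriole marker would measure that contribution. The counts are not exact centrosome numbers, and the association establishes neither causation nor prognostic value independent of grade, stage and subtype.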